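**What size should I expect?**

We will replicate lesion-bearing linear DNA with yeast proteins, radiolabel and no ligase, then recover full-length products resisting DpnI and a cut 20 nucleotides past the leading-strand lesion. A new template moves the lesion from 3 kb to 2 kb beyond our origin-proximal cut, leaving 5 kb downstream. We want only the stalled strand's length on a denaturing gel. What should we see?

**Best answer**

Your selection uses one property, which can pool different species, much as a peak from glass vials gets counted as arginine in chromatography. Indeed, some lagging-strand daughters survive a cut this close, inflating estimates of re-priming.

That misleads when the band's amount or purity supplies the answer. You want a strand length. Without ligase, the contaminants contribute Okazaki fragments of a few hundred nucleotides, which cannot shift a kilobase-sized band. Keep your single downstream cut, run size markers, and expect the stalled strand at about 2 kb.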